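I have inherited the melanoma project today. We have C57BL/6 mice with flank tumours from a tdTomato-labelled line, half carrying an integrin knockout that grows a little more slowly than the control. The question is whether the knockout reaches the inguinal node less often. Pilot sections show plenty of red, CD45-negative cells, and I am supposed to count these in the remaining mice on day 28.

That rule would also count follicular dendritic cells. They are CD45-negative, and in immunocompetent mice they can collect tumour-derived tdTomato without any metastasis, making my groups look alike. I'll stain CD21/35 for their networks and IgD for follicles, exclude red signal following those networks, and count only intact, nucleated, reporter-filled cells, blinded. I'll also collect at matched tumour size, since day 28 would confuse slower growth with less spread. The evidence comes from one mammary model, so I'll measure the excluded area to see how much it matters in melanoma.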